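A compound that fails in a bead pull-down is easily dismissed as inactive. Yet some molecular tweezers, synthetic blockers of protein interactions, work well in solution. They stick to the beads, and the assay misses their effect.

A low protein reading in salmon mucus can be equally deceptive. Collection wipes lose the immune protein C5, while gauze loses IgM antibody, probably through binding to the fibres. Both procedures assume that a solid takes no part.

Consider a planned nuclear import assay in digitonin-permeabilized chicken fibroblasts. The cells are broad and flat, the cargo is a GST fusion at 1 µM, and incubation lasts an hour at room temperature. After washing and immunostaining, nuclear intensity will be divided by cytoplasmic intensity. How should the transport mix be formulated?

Again a dilute molecule meets an extensive solid, where numerous feeble contacts can anchor it. Cytoplasmic remnants replace the beads and fibres, and any cargo they retain would lower the ratio, making import seem poor.

This solid cannot be exchanged for another, so the liquid must change. Alongside transport factors and energy, include 0.01% Triton X-100. On limited human-cell evidence, it reduces sticking slightly better than 1% BSA and preserves both import and antibody exclusion. In chicken cells, compare both additives with neither. Test integrity using an antibody to an intranuclear protein, omitting permeabilization during staining and using 0.25% Triton as a positive control. Adopt the cleanest condition whose nuclei remain unstained.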